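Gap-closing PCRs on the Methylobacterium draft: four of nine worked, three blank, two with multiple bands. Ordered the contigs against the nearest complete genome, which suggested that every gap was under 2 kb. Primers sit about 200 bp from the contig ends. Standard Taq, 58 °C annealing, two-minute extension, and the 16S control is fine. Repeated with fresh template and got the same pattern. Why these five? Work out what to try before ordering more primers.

My best bet is that these five gaps contain repeats, which often break assemblies. The sizes under 2 kb assume that my strain matches the reference, and Methylobacterium genomes often differ in insertion sequences and gene order.

1. Primers only 200 bp from the ends may sit in repeats, which would explain the multiple bands. I'll BLAST the primers and the last 2 kb of each contig against the draft, and look for raised coverage, transposases and rRNA genes.
2. The blanks may be too long or join the wrong contigs. Two minutes with Taq gives about 2 kb, while an rRNA operon needs around 6 kb. I'll check the assembly graph in Bandage and try the existing primers in any new pairings it suggests.
3. At nearly 70% GC, Taq may also be failing, which the lower-GC 16S control doesn't test. I'll rerun all five with Q5 plus GC enhancer, 98 °C denaturation, a 60 to 70 °C annealing gradient and a five-minute extension, including one successful gap as a control.

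Any dominant band can be cut out and sequenced. I'll order replacements only for primers that aren't unique, placing them beyond the repeat. If more than a couple of gaps remain after that round, outsourced Nanopore sequencing will probably cost less than further PCR and settle the contig order too. I'd assemble those reads alone and polish with short reads if needed, since a short-read-first hybrid can inherit gaps where GC-rich sequence was poorly covered. Hybrids are often fine at this GC, so I'd align the two assemblies to check.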